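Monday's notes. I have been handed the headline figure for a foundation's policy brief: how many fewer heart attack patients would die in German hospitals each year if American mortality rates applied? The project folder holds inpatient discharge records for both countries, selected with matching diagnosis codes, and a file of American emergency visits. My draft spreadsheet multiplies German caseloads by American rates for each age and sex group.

My total depends on both rates covering the same patients. German billing normally makes early deaths inpatient cases, whereas American billing can leave them outpatient. I would be calling deaths excess simply because Germany recorded them.

So I will first count American emergency deaths without admission that list infarction first, E, and replace inpatient deaths over cases, D/N, with (D + E)/(N + E) in every group. Then I will multiply through and show both totals. I expect the excess to shrink, and I cannot assume the remainder is preventable.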